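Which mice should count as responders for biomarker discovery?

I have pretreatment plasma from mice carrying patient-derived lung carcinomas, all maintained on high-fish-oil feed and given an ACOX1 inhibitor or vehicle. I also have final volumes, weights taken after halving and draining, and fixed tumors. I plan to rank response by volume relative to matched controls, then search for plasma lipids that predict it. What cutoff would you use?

Fix the response measure before choosing a cutoff. This combination can leave tumors large but depleted of cancer, apparently through fluid and necrosis, so volume could mislabel responders and corrupt your biomarker search.

Scan complete pan-keratin-stained sections from three or more levels, blinded. Calculate the share of tissue occupied by positive cancer cells with intact nuclei outside necrosis, then multiply by drained weight. Rank mice on that burden relative to matched controls. How much volume misleads is not established, so plot the two rankings together and inspect disagreements.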